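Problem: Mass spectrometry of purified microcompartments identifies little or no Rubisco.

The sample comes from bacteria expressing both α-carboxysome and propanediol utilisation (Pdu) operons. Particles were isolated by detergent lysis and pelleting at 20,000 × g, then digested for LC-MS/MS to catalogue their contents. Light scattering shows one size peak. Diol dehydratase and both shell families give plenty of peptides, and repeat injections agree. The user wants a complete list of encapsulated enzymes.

Likely cause: The Pdu isolation may have left the Rubisco-containing particles behind. Longer instrument runs cannot restore them. One size peak does not show complete recovery, and neither do peptides from both shell families, because the populations have similar diameters and can share shell proteins.

Remedy: Divide a new culture before lysis and follow both procedures unchanged. The basis of their selectivity is unknown, so a hybrid may also fail.

Isolate carboxysomes from the first portion.

1. Wash cells in TEMB (10 mM Tris-HCl pH 8.0, 1 mM EDTA, 10 mM MgCl₂, 20 mM NaHCO₃).
2. Resuspend in TEMB with 10% CelLytic B and protease inhibitors. Give twelve 30-second sonication bursts, resting 30 seconds between them.
3. Clarify for 10 minutes at 12,000 × g. Pellet at 47,000 × g, trying 30 minutes.
4. Resuspend in TEMB and centrifuge through 10–50% sucrose for 30 minutes at 105,000 × g. Immunoblot to find the particles, expected near 40%.

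Isolate Pdu compartments from the second portion.

1. Wash twice in 50 mM Tris-HCl pH 8.0, 500 mM KCl, 12.5 mM MgCl₂ and 1.5% 1,2-propanediol.
2. Combine that buffer 2:3 with B-PER II. For 400 mL of culture, use 25 mL containing 25 mg lysozyme, 2 mg DNase I, 5 mM mercaptoethanol and protease inhibitors. Shake gently at room temperature for 50 minutes.
3. Clarify as above, then pellet for 20 minutes at 20,000 × g.
4. Wash in the buffer-detergent mixture. Resuspend in 0.2 mL of 50 mM Tris-HCl pH 8.0, 50 mM KCl, 5 mM MgCl₂ and 1% propanediol. Clear with three one-minute spins at 12,000 × g.

Verification: Analyse the products separately, assaying both enzymes and blotting both shell families in each. Confirm integrity by electron microscopy. If Rubisco remains absent, examine the lysate and discards. Evidence is limited to this compartment pair in one host, so measure selectivity and carry-over with single-operon strains in both procedures.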